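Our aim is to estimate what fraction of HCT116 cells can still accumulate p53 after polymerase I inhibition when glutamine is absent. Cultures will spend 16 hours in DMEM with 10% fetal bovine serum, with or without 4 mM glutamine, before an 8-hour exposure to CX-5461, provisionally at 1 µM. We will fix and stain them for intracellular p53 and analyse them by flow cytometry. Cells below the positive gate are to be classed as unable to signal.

**Dose.** Both media will receive vehicle, 1 µM and 10 µM CX-5461. In HCT116 cells lacking glutamine, 1 µM leaves pre-rRNA and p53 unchanged despite continuing synthesis of uL5 and uL18, while 10 µM restores both responses. Counting cells individually does not get around this. At the provisional dose, cells with a working pathway would fall below the gate and be misclassified.

**Paired measurements.** Each harvest will be split before fixation. One portion will be stained for p53, and the other will supply RNA for RT-qPCR of the pre-rRNA 5′ external transcribed spacer. Additional cultures in each medium will receive the MDM2 inhibitor AMG 232 to provide a p53-positive population.

**Calculation.** We will divide normalised pre-rRNA and median p53 fluorescence by their vehicle values in the same medium and replicate. The positive gate will also be set on each medium's own vehicle, after excluding debris and doublets.

**Decision rules.** These will be applied in each medium before any cells are classified.

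1. If 1 µM lowers pre-rRNA and raises p53, we will retain it.
2. If only 10 µM does so, as expected without glutamine, we will use 10 µM.
3. If pre-rRNA falls without a p53 shift, we will examine translation and the AMG 232 control.
4. If p53 shifts without a pre-rRNA fall, we will stain for γH2AX to look for DNA damage.
5. If both stay unchanged at both doses, we will verify the drug stock and measure nascent RNA synthesis.

**Reporting.** The outcome will be named p53 accumulation, since calling it nucleolar stress would require showing dependence on uL5/uL18. A sample with unchanged pre-rRNA and p53 will not count as evidence of a downstream block. We will display both doses and take the responding fraction from the lowest dose that moves both readouts in each medium.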